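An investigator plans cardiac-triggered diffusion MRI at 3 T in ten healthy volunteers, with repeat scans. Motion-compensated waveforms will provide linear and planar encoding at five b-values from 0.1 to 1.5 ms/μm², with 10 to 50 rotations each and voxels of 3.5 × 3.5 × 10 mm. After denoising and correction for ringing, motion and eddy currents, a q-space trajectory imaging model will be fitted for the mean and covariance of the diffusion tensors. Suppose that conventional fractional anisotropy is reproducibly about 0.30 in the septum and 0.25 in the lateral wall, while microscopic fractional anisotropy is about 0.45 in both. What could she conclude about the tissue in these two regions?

Conventional fractional anisotropy depends on both the anisotropy of microscopic compartments and their alignment within a voxel. The natural reading is therefore that the two regions have similar compartments, arranged differently. If that were wrong despite good repeatability, the cause would have to be a systematic bias that repeat scans reproduce.

One candidate is averaging over fibre directions, which is considerable in voxels this large because myocyte orientation rotates across the wall. However, combining linear and planar encoding is precisely what separates microscopic anisotropy from orientation dispersion. Dispersion lowers conventional anisotropy while leaving the microscopic measure essentially unchanged, apart from modest fitting errors, so this concern does not hold up.

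A second candidate is regional contamination. The lateral wall is more exposed to residual motion, low signal and partial volume with fat or fluid. If alignment were really identical, its lower conventional value would imply a microscopic value of roughly 0.38, so an artefact would have to add about 0.07 there and happen to produce equality. That is possible, but motion compensation and the corrections make it the less likely explanation. Agreement in mid-wall voxels, with similar mean diffusivity and fit residuals, would strengthen the case.

Finally, linear and planar waveforms can probe different diffusion times, which matters for cells as wide as myocytes. This could shift the absolute value of 0.45, but should affect both regions similarly.

She can reasonably conclude that microscopic diffusion anisotropy is similar in the two regions, within her measurement precision, and that the lower conventional value in the lateral wall most likely reflects greater dispersion of myocyte and sheetlet orientations within each voxel. That could arise from normal transmural rotation and wall geometry. It is not evidence of damage or pathological disarray, nor does equal microscopic anisotropy prove identical histology.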